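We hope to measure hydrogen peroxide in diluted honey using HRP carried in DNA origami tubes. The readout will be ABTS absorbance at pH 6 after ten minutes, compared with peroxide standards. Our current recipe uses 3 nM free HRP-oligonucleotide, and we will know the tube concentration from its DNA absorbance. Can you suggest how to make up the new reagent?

The natural first move is to swap in 3 nM tubes. That could give much slower or much faster colour, since loaded origami need not match free enzyme and laboratories report differences in both directions.

Instead, compare 0.3–120 nM tubes with 3 nM conjugate in your honey-containing buffer, holding ABTS and peroxide constant. Subtract blanks and work where doubling the tubes doubles the initial slope. Divide the tubes' slope per nanomolar by the conjugate's. Make the reagent to give 3 nM divided by that ratio, confirm the ten-minute colour, and run your standards.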